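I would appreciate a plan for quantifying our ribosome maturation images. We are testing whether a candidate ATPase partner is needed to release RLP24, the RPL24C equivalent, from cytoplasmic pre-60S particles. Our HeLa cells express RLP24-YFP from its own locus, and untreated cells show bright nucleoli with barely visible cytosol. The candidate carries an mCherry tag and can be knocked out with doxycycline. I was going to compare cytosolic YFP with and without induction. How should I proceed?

Measure the rise in background-subtracted cytosolic RLP24-YFP, just as you propose. Tagging the substrate becomes misleading when it is already plentiful in the cytosol, as in Arabidopsis roots, where the total can fall while the particle-bound share grows. Your human cells start with a nearly empty cytosol, so retained protein should be easy to see, and your fusion is the most direct reporter available.

1. Plate induced and uninduced cells in parallel at similar density. Include doxycycline-treated cells with a nontargeting guide to account for effects of the treatment itself.
2. Follow mCherry over several days, and choose a time when it has disappeared from many cells that still look healthy. Use that loss to identify knockouts before looking at their YFP.
3. Acquire every condition with identical laser power, gain and pinhole, avoiding saturation in any region you will measure.
4. Outline the nucleus and cytosol of each cell, and take background from a cell-free area. Subtract that background from the mean cytosolic intensity to obtain your main readout.
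5. Calculate (cytosol − background)/(nucleus − background) as a supporting value. Read it alongside the main readout, because a loss of nuclear signal is enough to increase it.
6. Repeat the induction on separate days, summarize each experiment separately, and judge the increase against the variation among your controls.
7. Check that the cytosolic signal depends on nuclear export. Leptomycin B, at a dose established for your HeLa line, should keep the reporter in the nucleus.
8. Isolate cytosolic 60S fractions on sucrose gradients and compare them by mass spectrometry, normalizing to total signal. Enrichment of RLP24 will show that the protein is retained on particles.

If knockout cells gain cytosolic YFP and their 60S fractions carry more RLP24, you can conclude that the candidate is needed for normal release.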